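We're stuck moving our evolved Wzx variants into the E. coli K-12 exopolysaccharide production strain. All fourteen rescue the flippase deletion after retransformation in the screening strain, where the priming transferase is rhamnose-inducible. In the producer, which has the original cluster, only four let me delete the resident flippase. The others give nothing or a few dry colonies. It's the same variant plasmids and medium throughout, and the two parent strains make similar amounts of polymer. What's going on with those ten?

Most likely those ten are weak flippases that cope with rhamnose-driven priming but can't keep up with the native pathway. Stalled intermediates trap undecaprenyl phosphate, and the dry survivors have probably lost polymer synthesis. The parents' similar yields were measured with an efficient flippase, so they don't tell you how much activity survival requires. Your variants may be barely sufficient, or later steps may cap yield and hide a difference in priming.

To check, give the producer an inducible wild-type wzx and keep it on while deleting the resident gene. Spot all fourteen with and without inducer, alongside wild-type and unevolved Wzx controls. Use your recombineering temperature, since 30 °C favours colanic acid synthesis. I'd expect the ten to fail without inducer. If they match the other four, suspect low variant expression during recovery, and induce the variant beforehand if it's regulated. Use an in-frame deletion to avoid polarity. Also check a few dry colonies for the deletion and sequence their priming transferase. Inactivating mutations would support trapping.

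To build the strains, delete the producer's priming transferase first, remove wzx, then restore priming under rhamnose control and raise it gradually, though yields may be low. If you need native regulation, try modestly higher variant expression or another round of evolution in the new depletion strain. Meanwhile, carry on with the four, after comparing their polymer yield and cell shape with the parent's and confirming that they retain no copy of the resident wzx.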